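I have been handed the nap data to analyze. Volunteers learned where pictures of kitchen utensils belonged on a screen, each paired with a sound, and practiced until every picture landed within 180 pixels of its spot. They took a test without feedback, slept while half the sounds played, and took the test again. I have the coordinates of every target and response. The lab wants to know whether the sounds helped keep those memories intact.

My first instinct is to compare distance from the target, adjusted for pre-nap error. But such loose training leaves people remembering their own slightly wrong spots, which are presumably what the sounds reactivate. A placement can slide sideways while its error barely changes, and adjustment cannot restore the discarded direction.

I will therefore score drift between each picture's pre-nap and post-nap placements, sqrt((x2 − x1)² + (y2 − y1)²). Provided most people's drift, with conditions pooled, is below their final error, I will test uncued minus cued drift against zero. I will report error too, because stable memories can be wrong.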